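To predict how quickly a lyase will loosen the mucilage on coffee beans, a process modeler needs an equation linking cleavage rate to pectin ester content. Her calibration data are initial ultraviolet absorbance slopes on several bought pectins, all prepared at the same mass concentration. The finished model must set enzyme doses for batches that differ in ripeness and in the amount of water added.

Each pectin gives v = Vmax·S/(Km + S) at concentration S. Dividing gives:

v₁/v₂ = (Vmax₁/Vmax₂)·(Km₂ + S)/(Km₁ + S)

The second factor approaches one as S grows. Because methylation often changes mainly Km, preferences can vanish or reverse, making single-concentration calibration unreliable.

The ratio also contains any chain-length effect, which can exceed methylation's. Isolating methylation therefore requires matching sizes. She should measure both properties, using size-exclusion chromatography for length, and fit equally long, differently methylated pectins over 0.01–2 mg/mL. Dose estimates then follow from rates at each batch's concentration, subject to checking on mucilage.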